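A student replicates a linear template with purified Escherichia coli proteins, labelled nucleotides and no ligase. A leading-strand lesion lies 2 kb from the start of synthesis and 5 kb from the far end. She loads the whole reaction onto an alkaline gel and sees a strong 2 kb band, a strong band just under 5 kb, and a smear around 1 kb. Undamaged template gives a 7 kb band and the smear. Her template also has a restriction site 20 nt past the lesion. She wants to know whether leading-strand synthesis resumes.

**1. When would lagging-strand daughters confuse a restart assay?**

They cause trouble when restart is too rare to see and must be enriched through resistance to cutting. Some survive a cut about 20 nt past the lesion, and they are also duplex far downstream. One then staggers sites out to roughly 85 nt and identifies the survivors by their nascent strands.

**2. Does this student need that procedure?**

No. Her candidate restart strand is already visible in the whole reaction. She has selected nothing by restriction resistance, and the alkaline gel separates the Okazaki smear from both leading-strand products. Enrichment would add work and discard molecules with short gaps. She can leave the nearby site unused.

**3. How should she read the gel?**

She should assign the bands by length as usual. The 2 kb band is the stalled strand. The band just under 5 kb matches the lesion-to-end distance minus a gap, and it depends on damage, so it indicates restart. Omitting an essential initiation protein should remove both bands, confirming that they require replication.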